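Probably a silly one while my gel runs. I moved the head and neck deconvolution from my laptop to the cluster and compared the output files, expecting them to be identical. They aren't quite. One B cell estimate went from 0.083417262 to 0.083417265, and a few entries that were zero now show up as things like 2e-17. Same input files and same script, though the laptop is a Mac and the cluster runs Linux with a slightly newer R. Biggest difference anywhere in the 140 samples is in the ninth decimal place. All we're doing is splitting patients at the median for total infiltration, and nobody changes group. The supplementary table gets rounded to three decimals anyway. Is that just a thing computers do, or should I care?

It's just a thing computers do, and you can carry on. Agreement to the eighth decimal place means your analysis has reproduced.

Computers round slightly at each step of a calculation. Your Mac and the cluster probably use different linear algebra libraries, which do the same arithmetic in a different order, and an iterative solver can then stop at a very slightly different point. Values like 2e-17 are zero with a little rounding left over. None of this matters for a median split in which nobody changes group.

For future comparisons, load both tables in R and use all.equal(old, new, tolerance = 1e-6), since identical() and file checksums flag harmless differences. If you ever count samples with a cell type present, first set anything below about 1e-8 to zero so those leftovers don't count as detections.

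Use one machine for the final numbers, save the sessionInfo() output alongside them, and round only when you export the supplementary table. There's nothing to rerun, so go and catch your gel.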